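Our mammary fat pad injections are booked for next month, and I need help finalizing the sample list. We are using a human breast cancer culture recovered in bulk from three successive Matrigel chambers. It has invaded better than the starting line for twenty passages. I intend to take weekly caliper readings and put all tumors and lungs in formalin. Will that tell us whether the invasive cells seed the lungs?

It will not identify the cells responsible. Even after twenty invasive passages, parental-like cells may be plentiful, and they could dominate both sites. First find an inherited feature that distinguishes the selected population, trying DNA content and copy number. On injection day, set aside cells and measure what percentage carry it. At necropsy, keep unfixed pieces of every primary and accessible lung deposit, and repeat that measurement among human tumor nuclei. Compare each lesion with the injected percentage. Claim lung seeding by the selected cells only where you actually find them.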